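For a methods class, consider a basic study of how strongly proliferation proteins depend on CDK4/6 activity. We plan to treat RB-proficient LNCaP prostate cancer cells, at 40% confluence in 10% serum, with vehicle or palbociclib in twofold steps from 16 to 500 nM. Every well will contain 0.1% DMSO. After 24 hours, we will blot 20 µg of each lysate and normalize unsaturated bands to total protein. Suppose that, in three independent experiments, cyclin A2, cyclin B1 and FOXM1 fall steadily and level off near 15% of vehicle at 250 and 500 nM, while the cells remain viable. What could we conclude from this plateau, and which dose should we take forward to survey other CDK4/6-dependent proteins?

Could the plateau be a measurement artifact? The bands are unsaturated, normalization uses total protein, and the pattern recurs in three experiments. Constant DMSO excludes a solvent trend, and preserved viability argues against loss through cell death. Starting at 40% confluence in full serum also makes crowding or starvation unlikely. I accept the decline as real, and it fits RB-mediated repression of E2F-dependent and downstream mitotic genes.

Does the remaining 15% represent expression that is independent of CDK4/6? I cannot infer that from one time point. Palbociclib blocks passage through G1, but cells already committed to division continue through S and G2, when these proteins are abundant. LNCaP cells cycle slowly, so some may still be finishing that cycle at 24 hours. More drug would not remove their contribution, and the dose curve would flatten even if expression ultimately depended entirely on CDK4/6. A minority of cells escaping arrest could produce the same average.

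Does the plateau show that the kinases are fully inhibited? Not necessarily, because a downstream response can saturate before its target does. Nor does the shared floor show that the three proteins are equally or directly controlled by CDK4/6, since all three track the cycling fraction.

Would 250 nM then suffice for the survey? It does for these markers, but it is the first dose on the plateau, and other proteins may need deeper inhibition. Doubling it adds some risk of off-target effects, although 500 nM is still reasonably selective and the cells tolerate it.

What do I conclude? I am confident that most expression of these proteins depends, directly or through cell cycle position, on CDK4/6 activity, and that the plateau marks their maximal response over this range at 24 hours. I would take 500 nM forward, adding a 48-hour sample before interpreting any residual signal. I expect, with moderate confidence, that the 15% will fall further.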